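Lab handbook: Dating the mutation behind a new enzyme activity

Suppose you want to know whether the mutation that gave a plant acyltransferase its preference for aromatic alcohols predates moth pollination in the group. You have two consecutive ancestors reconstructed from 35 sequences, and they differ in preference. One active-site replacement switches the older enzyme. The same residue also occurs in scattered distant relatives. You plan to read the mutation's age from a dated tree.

1. Map the site across all available homologs, including transcriptomes, before assigning an age. Mutagenesis shows ability and cannot show timing. In flowering-plant salicylic acid methyltransferases, a substitution reproduces an ancestral shift yet leaves that branch under denser sampling, probably because sparse sampling merges later independent gains. That is a risk here, and your date could be too old.
2. Rerun the pipeline unchanged on the enlarged set. Read the site's posterior probabilities at both nodes and count its origins. Recovering the same functional shift does not confirm placement.
3. Repeat with the original sequences and a few random subsets to see whether placement follows sampling.
4. Try another plausible tree or model, since these can also affect placement.
5. If the replacement stays with one origin, call it a likely historical cause and use the branch's age range. If it moves later, call it only sufficient, re-estimate both ancestors and test the revised candidates before dating a cause. If placement is unstable, report timing as unresolved and withhold the pollination comparison.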